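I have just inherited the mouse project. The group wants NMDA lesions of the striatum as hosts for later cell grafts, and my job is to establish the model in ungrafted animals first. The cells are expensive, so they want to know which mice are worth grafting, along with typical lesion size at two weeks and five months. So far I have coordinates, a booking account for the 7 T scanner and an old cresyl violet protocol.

I need an early verdict and a final size, and they require different measurements.

For the verdict, I'll take T2 images an hour after infusing. In rat thalamus at 7 T, the oedema is already obvious and at its peak then, and vehicle hardly shows. I'll total the bright areas, multiply by slice spacing and flag nearly blank scans as likely failures. It is tempting to call that the size, but it would be around five times too large, and too erratic to correct.

For size, the old protocol worries me. Cresyl violet picks up glia, so at low power I could miss half the lesion, and more by five months. Later on, that apparent shrinkage could be credited to a graft. I'll order anti-NeuN, trace the neuron-free region with its gliosis on every fourth 40 µm section from a random start, and multiply total area by 0.16 mm.

The evidence is thin, labs disagree, and my species and target differ. I'll first scan pilot NMDA and vehicle mice at one and three hours, then choose timing and cutoff from their histology.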